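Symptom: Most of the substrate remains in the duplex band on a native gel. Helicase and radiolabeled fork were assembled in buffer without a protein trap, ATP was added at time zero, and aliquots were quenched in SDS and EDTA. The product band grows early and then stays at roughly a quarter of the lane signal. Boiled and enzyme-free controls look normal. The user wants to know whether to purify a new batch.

Action: Set up two time courses from the existing batch. Preincubate one tube of enzyme with ATP and magnesium and initiate with fork; preincubate the other with fork and initiate with ATP. Give both five minutes and the same final composition. Compare the final product fractions.

Reason: The sequence of additions alone can shift a plateau about twofold, including with pure monomer, so good protein may look mostly inactive. How widely this applies among helicases is unknown. Turn to inactivation, reannealing or exhausted ATP if the tubes agree, and always record the sequence used.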